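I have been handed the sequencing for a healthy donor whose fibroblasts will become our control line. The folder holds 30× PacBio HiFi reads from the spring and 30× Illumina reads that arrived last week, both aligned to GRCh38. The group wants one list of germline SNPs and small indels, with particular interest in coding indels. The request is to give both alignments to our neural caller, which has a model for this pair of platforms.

What I must establish first is how accurate and how deep each read set is. Joint calling goes wrong when shallow, noisy long reads, such as 10× R9.4.1 Nanopore, join Illumina data that were already adequate. Their conflicting indel alleles in homopolymers and tandem repeats muddy good evidence, and the error can double or triple even with a model trained on that mix.

These long reads are HiFi at 30×, so they are both accurate and deep. That source of noise is absent, and adding Illumina to such data tends to improve indels. I will call jointly as requested.

I will confirm that both files belong to this donor, select the matching model and run it. Experience with joint callers varies between labs, so our routine validation still applies. That means taking a truth sample excluded from training, matching our depths, and confirming that joint F1 beats the better single platform for SNPs and indels separately. Then the group gets its single list.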